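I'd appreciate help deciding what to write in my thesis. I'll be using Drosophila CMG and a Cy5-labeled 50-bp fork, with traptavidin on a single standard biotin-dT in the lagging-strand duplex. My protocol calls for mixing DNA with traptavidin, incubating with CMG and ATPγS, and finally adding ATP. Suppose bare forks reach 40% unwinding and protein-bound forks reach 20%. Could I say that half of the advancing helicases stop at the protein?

No, those numbers would not support that sentence. With this helicase and fork, traptavidin bound in advance can halve the product through its presence during loading. Your endpoint counts only forks on which CMG both loaded productively and finished, so it cannot say where the others failed. Nor should you write that fewer helicases bound. That is the probable explanation, but CMG could be binding normally in a state that cannot proceed.

Here is the experiment I would do, with Cy5 on the biotinylated strand.

1. Establish a saturating traptavidin dose and binding time by gel shift.
2. Give 50 nM CMG two hours at 37°C with 5 nM bare fork and 0.1 mM ATPγS.
3. Now introduce the traptavidin for the established time.
4. Mix in an equal volume of 5 mM ATP mix with excess free biotin, and stop after 10 minutes at 30°C.
5. Compare the shifted fraction with that from a duplicate lacking free biotin. A match tells you that traptavidin bound before the strands separated.
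6. Alongside these, repeat your original order and the bare-fork reaction.

Add one tube of protein-bound duplex with free biotin but no CMG, held for the same time at the same temperature. If the shift disappears, change the attachment, since restored unwinding would mean little on forks that had lost their obstacle. Traptavidin is workable on your linkage. Ordinary streptavidin is released from duplex biotin-dT in this test, despite staying on single strands, so add a PEG4 spacer if you ever use it.

If yields stay low in both orders, you will need single-turnover kinetics and a melting assay to separate a physical block from a stabilized duplex. If loading first brings the yield back to the bare-fork level with traptavidin retained, write that the protein interferes at loading and that loaded CMG gets past it.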